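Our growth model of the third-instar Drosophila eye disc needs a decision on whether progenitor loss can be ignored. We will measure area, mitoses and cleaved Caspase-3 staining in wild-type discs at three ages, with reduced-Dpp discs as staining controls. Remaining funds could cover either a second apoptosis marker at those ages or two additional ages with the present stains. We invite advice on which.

Review: A term may be set to zero here using an assay proven only on an exaggerated case. Such proof leaves the detection limit unknown, so modest real activity can go unrecorded at every time point. The Dpp controls could succeed while the model mistakes progenitor loss for slower proliferation.

I favor the second marker. Caspase-3 staining can miss baseline death in these discs while displaying induced death well. Anti-cleaved Dcp-1 may show a band just anterior to the furrow, although results conflict between labs and you should check locally.

Stain separate sibling discs, starting at 1:200, and measure the positive fraction of the anterior eye field at fixed settings and threshold. This gives labeled area, so don't enter it as deaths per hour. If both markers show little, state zero loss as an assumption, since blank staining cannot prove it.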